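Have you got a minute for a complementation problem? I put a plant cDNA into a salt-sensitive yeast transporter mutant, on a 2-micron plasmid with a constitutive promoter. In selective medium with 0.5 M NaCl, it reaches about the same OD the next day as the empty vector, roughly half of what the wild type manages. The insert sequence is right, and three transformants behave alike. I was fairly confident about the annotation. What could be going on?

My best bet is that the protein isn't reaching the right membrane in useful amounts. Plant transporters often express poorly or stick in the yeast ER, particularly from a 2-micron plasmid, so your annotation could still be right. Make a GFP fusion and check it by microscopy and western, warming the sample at 37 °C because boiling aggregates membrane proteins. A ring around the nucleus suggests ER retention, so try a CEN plasmid or weaker promoter, and growth at 25 °C. If there is little protein, remove any plant 5' UTR, put a few As before the start codon and consider codon optimisation.

Next, it may be in the right place but inactive. Some plant transporters are autoinhibited or need partners. SOS1, for example, complements weakly unless you coexpress SOS2 and SOS3 or remove its inhibitory tail. Check what your protein's closest relatives needed.

The assay could also be hiding a partial rescue, since a twofold window at one time point is narrow. I'd test this first, while making the fusion. Spot tenfold dilutions on 0, 0.25, 0.5, 0.75 and 1 M NaCl and follow them for three to five days. Include the wild type and mutant with empty vector, plus the yeast's own gene in your vector. If that gene fails to rescue, sort out the vector or strain. If your cDNA slows growth without salt, toxicity may be cancelling the benefit, so lower the expression. Arginine phosphate medium with about 1 mM KCl often sharpens sodium phenotypes, though you'll need to titrate from much lower salt.

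If it localises properly and still does nothing, it may move a different ion or work in the other direction. Try LiCl, high KCl and hygromycin B, or a mutant matched to its compartment, such as nhx1 for an endosomal or vacuolar exchanger. After that, I'd move to oocytes or a plant mutant, because failure in yeast alone doesn't disprove the function.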